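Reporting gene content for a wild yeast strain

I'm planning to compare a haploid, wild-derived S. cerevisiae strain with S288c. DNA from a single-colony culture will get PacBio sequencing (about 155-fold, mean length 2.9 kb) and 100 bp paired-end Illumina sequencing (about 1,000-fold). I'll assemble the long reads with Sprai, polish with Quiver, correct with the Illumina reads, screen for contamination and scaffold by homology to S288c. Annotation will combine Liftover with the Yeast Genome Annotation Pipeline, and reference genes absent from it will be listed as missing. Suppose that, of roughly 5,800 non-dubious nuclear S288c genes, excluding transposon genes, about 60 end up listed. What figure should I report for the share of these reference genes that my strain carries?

I'll follow a gene from the culture to the list. At 155-fold long-read and 1,000-fold short-read coverage, it is very unlikely to escape sequencing, and a haploid has no second allele to confuse assembly. It could still be lost when reads are joined, because a 2.9 kb mean length leaves some subtelomeres and tandem arrays unresolved. Polishing and scaffolding won't generally restore omitted sequence, and contamination screening could discard an unusual contig. Even an assembled gene could be missed at annotation through divergence or a residual frameshift, although Illumina correction and two annotation methods limit that.

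So some of the 60 may really be present. How far could that move my number? The list implies 5,740 out of 5,800, or 99.0%. If half the absences were false, I'd get 99.5%, and if all were false, 100%. These losses could transform the missing list, but can shift the share carried by only about one percentage point.

Could a gene travel the other way and be counted when absent? An annotation might land on a close paralogue or a broken copy. That should mainly affect a small set of repeated families, and it would take nearly 60 such errors to lower the answer by even one point. I don't expect that to alter the picture, provided that carrying a gene isn't taken to mean that it functions.

I'd report that the strain carries about 99% of the non-dubious, non-transposon nuclear S288c genes, with roughly 5,740 of 5,800 detected. I'd describe the other 60 as not found in the annotated assembly, and check Illumina depth over the reference locus before calling any particular one deleted.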